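A sum can be tiny although its terms are large, provided that their signs differ. I met this today while reading about hearing. An electrode on the chinchilla cochlea collects current from many sensory cells. Where neighbours respond out of step, their currents largely cancel, and a vigorous patch yields little signal. Choosing tones that sample cells working in step gives much more.

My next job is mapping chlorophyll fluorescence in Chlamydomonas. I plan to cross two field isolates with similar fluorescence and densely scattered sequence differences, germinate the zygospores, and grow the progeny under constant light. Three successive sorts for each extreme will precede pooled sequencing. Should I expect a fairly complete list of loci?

I too will be recording neighbours together, so any that disagree will subtract from each other. My patch of cells is a chromosome segment, and its currents are alleles that raise or lower fluorescence. One meiosis leaves most neighbours joined, so I suspect the list will be short, with active regions looking empty. Unlike the physiologist, I must physically separate the contributors.

In yeast, intercrossing before selection can uncover additional loci as well as narrowing them, probably because opposing linked alleles are common. Extra sorting mainly amplifies what is already visible. Laboratories disagree on the benefit, and algae may differ, so I'll test it. I'll add two rounds of random mating and meiosis in large, unselected populations, sacrificing repeat sorts if necessary. Then I'll sort first- and third-generation progeny identically and compare locus counts at one false discovery rate.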